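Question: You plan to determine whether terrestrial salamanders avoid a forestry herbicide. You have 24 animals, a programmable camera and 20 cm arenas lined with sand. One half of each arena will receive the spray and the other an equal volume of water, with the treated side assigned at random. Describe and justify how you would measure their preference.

Model answer: The obvious worry is that salamanders will simply choose the damper side, but both halves receive the same volume of liquid.

What remains open is the stopping time, for a behaviour whose pace is unknown. When an outcome depends on preliminary steps, early observations mostly capture the wait and understate the eventual effect. A refolded enzyme whose subunits are kept apart by a chaperone protein looks largely inactive at first, although activity rises as they assemble.

Salamanders may have their own preliminaries: starting to move, sampling both surfaces and picking somewhere to rest. A brief trial would then lean toward no preference, and an avoided herbicide would be reported as tolerated. This needs checking in salamanders, but juvenile toads can give about 50% occupancy over one hour for products they clearly avoid over a day.

A short null is therefore inconclusive, and its confidence interval applies only to the period watched. I would record for 24 hours, using infrared during the dark phase, and score just one position every 15 minutes, because more frames cannot repair too short a window. Excluding a 2.5 cm boundary strip, I would calculate each animal's percentage of time on treated sand and test against 50% with a Wilcoxon signed-rank test. I would also plot hourly and cumulative occupancy, extending the trial if the estimate had not stabilized.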